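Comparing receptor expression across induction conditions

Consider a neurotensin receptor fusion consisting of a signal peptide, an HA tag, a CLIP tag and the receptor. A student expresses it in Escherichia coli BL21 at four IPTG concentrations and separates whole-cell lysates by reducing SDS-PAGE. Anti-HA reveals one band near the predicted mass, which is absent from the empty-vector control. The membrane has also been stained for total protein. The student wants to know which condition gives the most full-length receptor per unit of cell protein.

The anti-HA blot is suitable for this comparison. A tag antibody measures total receptor provided that it recognizes all the major forms present. In mammalian cells, this arrangement of tags can break that condition, because anti-HA may miss the mature, N-glycosylated form even after denaturation. There, one probes with anti-SNAP/CLIP, assigns the bands using tunicamycin and sums them.

This receptor, however, is made in BL21, which has no endoplasmic reticulum, Golgi apparatus or protein N-glycosylation system. The form that escapes detection is never produced, so neither a second antibody nor a tunicamycin control is called for.

The student should proceed with ordinary densitometry. First, a dilution series of the strongest sample establishes the range in which signal is proportional to loading. Within that range, the background-subtracted HA signal is divided by the total-protein signal from the same lane. Each value is then expressed relative to one reference condition on the same blot and averaged across independent cultures. The highest value identifies the best condition for full-length expression. Whether that receptor is correctly folded is a separate question, answered by ligand binding.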